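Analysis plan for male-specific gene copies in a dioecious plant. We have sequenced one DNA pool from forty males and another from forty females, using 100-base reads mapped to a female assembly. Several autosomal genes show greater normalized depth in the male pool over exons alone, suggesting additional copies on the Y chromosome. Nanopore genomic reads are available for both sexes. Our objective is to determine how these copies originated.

We will not infer retrotransposition from this profile, because complete copies also produce it when their introns have diverged too far for short reads to align. We will first map the long reads with a genomic aligner. Male excess throughout a gene, with variants concentrated in introns, will indicate a complete duplicate. Because that alignment can miss retrocopies, we will separately realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP. Male-specific exon-exon joins will support a retrocopy. Genes lacking structural evidence will be reported as having amplified exons of unresolved origin.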